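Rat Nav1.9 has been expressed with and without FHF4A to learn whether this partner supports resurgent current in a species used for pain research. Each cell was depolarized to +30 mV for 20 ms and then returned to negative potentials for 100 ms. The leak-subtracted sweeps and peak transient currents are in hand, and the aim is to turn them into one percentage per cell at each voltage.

Count inward current as positive and write I(t) = T(t) + R(t) + S(t).

Channels still open at repolarization close, giving the tail T. Channels thought to be escaping open-channel block give the resurgent term R, which peaks near 2 ms and then decays. The term S grows over tens of milliseconds and persists, even without FHF. Its voltage dependence suggests window current.

At an early time t₁, once T has faded, I(t₁) ≈ R(t₁) + S(t₁), with S still small. By the end, I(100 ms) ≈ S(100 ms). A whole-sweep maximum can thus return T or S even when R is zero. Subtracting the final current gives R(t₁) − [S(100 ms) − S(t₁)], which is too low by all the intervening growth.

Therefore, fix an interval between the FHF-free cells' tail and their slow rise, and confirm that FHF4A adds a hump there. Calculate 100 × (largest current in that interval)/(peak transient current near −30 mV), and report S separately. The timing above belongs to human Nav1.9, so verify it by overlaying normalized rat traces.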